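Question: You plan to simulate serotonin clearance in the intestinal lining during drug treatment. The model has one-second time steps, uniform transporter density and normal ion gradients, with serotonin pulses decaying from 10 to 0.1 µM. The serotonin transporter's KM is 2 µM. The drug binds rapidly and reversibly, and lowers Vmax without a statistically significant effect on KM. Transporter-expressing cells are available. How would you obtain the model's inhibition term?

Model answer: The term must hold while the target passes from near saturation to near rest. Over such a passage, the dominant conformation changes, since active molecules linger ahead of their rate-limiting step and unoccupied ones relax to their resting form. A drug that distinguishes the two will change in strength along the way.

Early in each pulse, many transporters face inward, awaiting the slow potassium-dependent reset. Late in the pulse, most face outward. For an inward-preferring drug, a constant taken from low-serotonin assays would understate early inhibition, making simulated peaks clear too quickly. A threefold error in IC50 is plausible, though its size depends on the compound.

A nonsignificant KM effect does not justify simply scaling Vmax by a fixed factor, because inhibited uptake often gives estimates too rough to expose an uncompetitive component. Potency must be measured at both ends of the pulse. Collect parallel dose-response curves at 0.1, 2 and 10 µM serotonin, under linear uptake conditions and with a shared preincubation schedule. Fit 1/IC50 = (1 − θ)/Kic + θ/Kiu, with θ = [S]/(KM + [S]), to obtain apparent constants for the resting (Kic) and saturated (Kiu) transporter. At every time step, recalculate IC50 from the current serotonin concentration, and divide the uninhibited rate by 1 + [drug]/IC50.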